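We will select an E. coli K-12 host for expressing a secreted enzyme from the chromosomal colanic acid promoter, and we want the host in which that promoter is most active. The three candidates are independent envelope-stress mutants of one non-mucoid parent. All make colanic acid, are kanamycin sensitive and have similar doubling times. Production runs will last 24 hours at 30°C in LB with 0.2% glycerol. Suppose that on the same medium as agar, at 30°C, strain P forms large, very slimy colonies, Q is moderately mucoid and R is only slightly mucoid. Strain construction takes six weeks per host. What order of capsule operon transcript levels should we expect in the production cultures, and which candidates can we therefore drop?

The observation is slime on agar, while the quantity that matters is transcription in a liquid culture over 24 hours. The strains share a parent, medium and temperature, which removes several obvious confounders. Similar doubling times make it unlikely that P merely looks slimier because it grows faster, and kanamycin sensitivity matters only for construction.

Between transcript and slime, though, there are many steps. The message must be translated, and the enzymes must draw on sugar nucleotides that also supply other pathways. Repeat units are assembled on undecaprenyl phosphate, a carrier shared with peptidoglycan and enterobacterial common antigen. They are then flipped across the inner membrane, where they can be polymerised and exported or instead attached to the lipopolysaccharide core. Even exported polymer can vary in length and in how much water it holds.

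Those branches would bother me less if the strains differed only in a capsule regulator. But these are independent envelope-stress mutants, and a lesion that activates Rcs signalling could also alter precursor supply, carrier availability or export. R could therefore transcribe the operon very strongly while delivering little slime. Knowing that all three make colanic acid excludes a complete block, but not a bottleneck. The enzyme will need the promoter and its own secretion route, so a polysaccharide bottleneck need not limit its production.

There is also the move from agar to broth. Surface growth affects envelope signalling, and different lesions need not respond equally when that stimulus disappears.

If forced to guess I would put P above Q above R, but with too little confidence to drop any of them. I would keep all three and measure wza transcripts by RT-qPCR in replicate production cultures, sampled early, midway and late, then build in the host with the highest sustained level. I am quite sure those few days are justified before spending six weeks on a strain chosen by appearance.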